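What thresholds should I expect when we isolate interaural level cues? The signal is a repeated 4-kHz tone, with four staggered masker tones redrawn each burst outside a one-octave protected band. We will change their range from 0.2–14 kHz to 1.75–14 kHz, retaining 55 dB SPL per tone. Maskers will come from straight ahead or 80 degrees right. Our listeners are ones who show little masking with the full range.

To isolate a cue, you are also changing the company that the target keeps. A fixed number of distractors in a smaller space means more close neighbours. Where success depends on perceptually separating the target, the penalty can greatly exceed the energetic one, probably because those neighbours are more confusable with it.

Your available range, excluding the protected band, falls from about five octaves to two, which puts only 4 dB more energy nearby. That forecast will be too low, especially for listeners who now perform close to quiet. You could mistake their difficulty for a calibration fault, or for evidence that they need timing cues.

Plan on co-located thresholds roughly 20 dB higher, treating that as a rough figure. With about three octaves around the signal, masking approaches what tones inside the protected band produce, and listeners become more alike. Don't assume that separation will recover the loss, because high-pass maskers can mask strongly and still give little spatial benefit.

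For individual forecasts, measure quiet thresholds and a reference with four 55-dB tones within a third of an octave of 4 kHz, keeping your timing. Set staircase starts and limits comfortably above that reference. Then interleave both ranges, and calculate release as co-located minus separated threshold within each.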